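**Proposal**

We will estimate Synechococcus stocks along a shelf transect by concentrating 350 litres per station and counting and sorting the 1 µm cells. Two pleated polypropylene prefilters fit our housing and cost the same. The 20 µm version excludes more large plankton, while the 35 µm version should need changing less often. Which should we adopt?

**Review**

Both options put a removal step ahead of an estimate of the whole. Whatever target stays in the apparatus drops out of that estimate unnoticed. Biofilm assays suffer this when stain remains on the vessel and only the dissolved dye is read. Here, cells held in the cartridge would make the shelf seem poorer than it is.

Take the 35 µm version. Although 20 µm sounds generous, such cartridges can lose about a third of 1 µm cells, probably by catching them among fibres. The coarser one can match a 5 µm track-etched membrane, at over 90% recovery, and your sorter can supply the purity. Treat this as a starting choice, since evidence is limited. Budget for replicate recovery runs against that membrane with counted culture, followed by a full-volume seawater check.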